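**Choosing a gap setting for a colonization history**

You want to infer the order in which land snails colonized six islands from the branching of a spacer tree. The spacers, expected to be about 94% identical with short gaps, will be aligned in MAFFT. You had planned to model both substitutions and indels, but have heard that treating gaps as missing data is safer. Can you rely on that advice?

It is a sound default, though not a guaranteed winner with MAFFT. On small simulated trees at this identity, ClustalW's errors cancel a column-wise indel model's gain in branching accuracy, and your pipeline could share that weakness.

Simulate a few hundred families matching the spacers' length, divergence, gap sizes and likely tree shape. Remove the gaps, realign with MAFFT, and score both treatments against the known topologies. Read the colonization order from the gaps-as-missing tree unless the indel model wins beyond sampling error.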